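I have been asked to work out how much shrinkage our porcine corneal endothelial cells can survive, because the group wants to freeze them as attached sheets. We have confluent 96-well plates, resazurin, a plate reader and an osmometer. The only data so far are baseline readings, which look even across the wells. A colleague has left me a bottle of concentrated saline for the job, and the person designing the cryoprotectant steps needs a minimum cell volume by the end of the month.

The saline alone would give me a curve, but I couldn't tell whether it described volume or that particular solute. Sucrose can injure attached endothelium more than NaCl at equal nominal osmolality, so a salt limit might fail in a sugar wash. Sugar alone might understate what shrinkage they tolerate. I need both, side by side. The evidence is narrow and labs disagree, so I must check the gap's size and direction in our cells.

I'll make both series in one isotonic HEPES-buffered saline with calcium and magnesium, from 500 to 4000 mOsm/kg in steps of 500. At molality m, sucrose adds about m(1 + 0.095m) Osm/kg, while NaCl adds 1.85m, rising to 2.0m. Reaching 1500 takes about 375 g sucrose or 38 g NaCl per kilogram of water. For dilutions, I'll average the osmolalities weighted by each liquid's water mass, then check on the osmometer, since a mismatch could pass for a solute effect.

I'll read every well with resazurin, expose for 15 minutes, restore isotonic buffer, culture for 24 hours and read again. Yield is each well's final-to-initial ratio divided by that of isotonic controls given the same washes. For each solute, I'll fit Y = A + (1 − A)/(1 + (ΔM/B)^C), where ΔM is osmolality above isotonic and A, B and C are fitted.

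If the curves overlap, shrinkage is the likely cause of damage. If they separate, I'll remeasure the solutions and look for bare patches. Either way, I'll pick an osmolality below where the worse curve drops appreciably. Isotonic osmolality divided by that value is the minimum relative osmotically active volume.

My handover note will say that this number needs confirming with the full cryoprotectant procedure, and that swelling and toxicity need their own experiments.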